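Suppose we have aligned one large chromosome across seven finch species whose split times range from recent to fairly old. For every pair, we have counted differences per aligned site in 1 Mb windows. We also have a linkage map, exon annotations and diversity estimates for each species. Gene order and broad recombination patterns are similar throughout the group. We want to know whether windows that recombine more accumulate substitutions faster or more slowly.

Two sequences differ through variation already present in their ancestral population, π, and substitutions along both branches since the split. With split time T and local substitution rate k, divergence is

d ≈ π + 2Tk.

Taking the covariance with recombination r across windows gives

Cov(d, r) ≈ Cov(π, r) + 2T·Cov(k, r).

Linked selection tends to make the first term positive. Only the second accumulates, so the slope against T estimates 2·Cov(k, r). Correlation obscures this because its denominator also grows.

Now let a fraction p of windows be interior, and let Δ denote the end mean minus the interior mean:

Cov(k, r) = p·Cov(interior) + (1 − p)·Cov(ends) + p(1 − p)·Δk·Δr.

Ends often recombine heavily and substitute faster, probably partly through GC-biased gene conversion. With large Δr, even a few percent of extra substitution can outweigh a negative interior term. **Removing the ends can therefore reverse the relationship, where you might expect it only to flatten.**

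1. Plot divergence along the chromosome for successively deeper splits. Trim only if the fast regions are the ends.
2. Calculate each pair's covariance for all windows and for the middle half. Vary the boundary around the upturn to check the sign.
3. Plot both sets against T and report them separately.
4. Compare the change with diversity–recombination covariances in living finches. If it is far larger, ancestral population size is an unlikely explanation.
5. Repeat with exon density, for which constraint predicts a declining covariance. Check whether exons or GC content explain the recombination trend.
6. Obtain intervals by resampling identical blocks for all pairs, since pairs spanning one node are nearly duplicates.

A negative, falling interior covariance indicates slower substitution where recombination is higher. More efficient purifying selection could cause this, but so could mutation rate variation, and some gene conversion remains. Evidence for the reversal is narrow and other labs' results are mixed, so test each chromosome.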